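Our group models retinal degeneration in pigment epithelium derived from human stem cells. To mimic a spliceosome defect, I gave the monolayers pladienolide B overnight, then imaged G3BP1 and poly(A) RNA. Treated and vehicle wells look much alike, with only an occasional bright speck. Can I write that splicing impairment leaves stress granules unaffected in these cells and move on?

Not yet. Cells unable to build granules look like healthy resting cells until you stress them, and splicing inhibition can remove that ability almost entirely.

Treat fresh monolayers with vehicle or 0.5 μM pladienolide B for 6 or 24 hours. Give half the wells in each group 0.25 mM arsenite 30 minutes before fixation. Adjust this until most vehicle cells respond, because the doses come from cancer cells and may not suit your epithelium. Measure how many cells respond and how large their granules are, grouping measurements by independent experiment. I would anticipate shrinkage first and near absence later. If so, confirm with isoginkgetin, with SF3B1 knockdown, and with thapsigargin replacing arsenite.

Meanwhile, describe the specks as stress-like granules. Your stains also light up other puncta, including those caused by madrasin, which have no eIF3b, eIF4B or RPS6 enrichment and survive cycloheximide and ISRIB. To classify yours, compare them with arsenite granules for those markers, eIF2α phosphorylation, and responses to cycloheximide (100 μg/ml, 30 minutes) and ISRIB (5 μM, 3 hours beforehand).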